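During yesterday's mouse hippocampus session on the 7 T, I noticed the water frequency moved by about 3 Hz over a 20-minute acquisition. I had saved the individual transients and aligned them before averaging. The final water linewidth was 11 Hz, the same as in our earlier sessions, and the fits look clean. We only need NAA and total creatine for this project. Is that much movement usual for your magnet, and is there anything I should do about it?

That amount of drift is normal for a preclinical 7 T, and you've already done the only thing needed by aligning the transients. Three hertz is 0.01 ppm, small beside your 11 Hz linewidth, and would have caused little broadening even uncorrected. It typically comes from the gradients and shims warming or cooling, especially after demanding imaging. A small change in the mouse's temperature can contribute too, since water moves about 3 Hz per degree at this field.

Your unchanged linewidth and clean fits are good evidence that the data are sound. NAA and total creatine are strong singlets, and a shift this small has a negligible effect on voxel position or water suppression, so keep the session in your dataset.

Carry on with the same protocol, resetting the frequency just before each acquisition and noting the drift so you learn what is typical for this magnet. I'd only look further in these situations:

- If drift reaches roughly 10 to 15 Hz per scan or water suppression deteriorates, turn on navigator frequency correction or run spectroscopy before any EPI or diffusion.
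- If the frequency jumps suddenly, check the head fixation and anaesthetic depth, and discard the affected transients.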